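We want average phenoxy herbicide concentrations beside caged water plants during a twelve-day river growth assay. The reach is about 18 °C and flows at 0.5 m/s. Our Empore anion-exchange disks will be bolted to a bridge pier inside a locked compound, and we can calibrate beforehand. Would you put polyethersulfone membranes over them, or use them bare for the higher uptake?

Best answer: Theft is what people usually warn about with unattended samplers, but your locked compound should deal with that. Notice instead that your exposure time was chosen to suit the plants. Whenever the subject of an experiment sets its duration, the measuring device can get committed to a stint longer than it can manage. Its record then gives out while the experiment carries on.

Your plants will experience all twelve days, whereas uncovered disks in that sort of flow can begin losing physical soundness at about day seven. The reason hasn't been identified, but the practical result is disks that are awkward to retrieve and may be barely processable. They also level off earlier, so a steady concentration would be reported too low. You could end up with growth data and no exposure figure, or attribute an effect to less herbicide than the plants really met.

Use the membranes, in the 0.2 µm grade, soaked in methanol overnight and then rinsed. Bare disks belong in quick screens of roughly one to four days. Covered ones should last your assay, but may not accumulate linearly throughout, as the quickest compounds get halfway to equilibrium in six days. Calibrate with the covers on, and go beyond a compound's half-time only if the later points leave the slope nearly unchanged. That stretches the quickest to just ten or eleven days, so plan on two covered sets, exchanged on day six.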